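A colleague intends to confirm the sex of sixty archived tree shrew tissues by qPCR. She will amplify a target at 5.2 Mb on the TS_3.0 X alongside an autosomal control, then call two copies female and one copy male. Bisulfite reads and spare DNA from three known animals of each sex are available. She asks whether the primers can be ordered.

The target needs to move. Females lack the block labelled X at about 4.54–6.14 Mb, likely misassembled Y, so a specific assay would give them zero copies.

Screen replacements using the bisulfite reads. Keep uncovered sites, normalise each animal to its autosomes, and divide female by male depth in local windows. Start by treating ratios under about 0.3 as candidate Y, confirming them by male-specific PCR. Merely exceeding that figure does not exclude Y. Choose a target near two, and run it on the known animals before opening the archive.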